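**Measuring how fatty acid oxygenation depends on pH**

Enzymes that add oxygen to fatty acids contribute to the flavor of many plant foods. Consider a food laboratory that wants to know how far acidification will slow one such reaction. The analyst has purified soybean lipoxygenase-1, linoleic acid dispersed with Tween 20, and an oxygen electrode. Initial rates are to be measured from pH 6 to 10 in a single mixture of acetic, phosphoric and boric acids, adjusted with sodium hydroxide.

A mixed buffer misleads when one of its ingredients inhibits the enzyme, because that ingredient is present throughout and its effect may vary with pH. This is a real concern for purified fatty acid α-dioxygenases, which can be sensitive to phosphate and some sulfonate buffers and are best profiled first in separate acetate, Tris and glycine solutions.

The enzyme here, however, is a lipoxygenase. Although it also consumes oxygen and fatty acids, it belongs to a different family and is routinely assayed in phosphate and borate. The planned mixture is a reasonable choice.

Adjust each portion at the assay temperature, and bring the portions to a similar ionic strength. Keep substrate, detergent and enzyme concentrations fixed. Record the background oxygen drift, add enzyme, and subtract the drift from the initial slope. Run each condition in triplicate and confirm the final pH. Plot the means as one continuous curve, from which the slowing on acidification can be read. As usual with fatty acids, reduced solubility may contribute to lower rates at the acidic end.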